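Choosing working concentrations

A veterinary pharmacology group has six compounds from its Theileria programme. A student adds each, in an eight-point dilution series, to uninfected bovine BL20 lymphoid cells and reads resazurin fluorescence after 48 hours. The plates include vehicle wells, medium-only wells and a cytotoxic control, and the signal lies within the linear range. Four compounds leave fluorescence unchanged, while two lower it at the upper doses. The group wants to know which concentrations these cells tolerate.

Use the resazurin readings to set the tolerated range in the ordinary way. Subtract the medium blank from every well, divide each treated value by the corrected vehicle mean, and plot the result against log concentration. Check that the cytotoxic control worked. Then report the highest dose that meets a threshold chosen in advance, such as 90% of vehicle, across independent repeats. Fit a half-maximal concentration only where the curve falls far enough to support one.

Flat viability curves need more caution when they come from Theileria-transformed cells and are used to judge antiparasitic activity. There, a compound can lower parasite load about as much as buparvaquone while the leukocytes keep multiplying for days. Calling it inactive would require counting parasite nuclei per cell.

These BL20 cells, however, contain no parasites, and their own health is the subject of the experiment. Parasite staining would add nothing. Record that four compounds caused no detectable loss of viability over 48 hours at the doses tested, and give the tolerated limits for the other two.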